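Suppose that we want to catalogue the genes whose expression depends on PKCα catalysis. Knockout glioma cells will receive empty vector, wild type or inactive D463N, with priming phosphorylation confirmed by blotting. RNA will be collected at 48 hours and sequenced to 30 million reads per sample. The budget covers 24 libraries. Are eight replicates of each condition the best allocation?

Replicates sharpen a comparison, so first ask what is being compared. Here one altered protein represents the absence of one activity. Because a protein's functions depend on shared structure, an alteration often damages several, and their combined loss gets assigned to the intended target. In the kinase BRAF, a mutation used to separate paired molecules also weakens the binding of certain drugs, so a lost drug response can overstate the need for pairing.

In this design, any gene responding to PKCα's shape or binding partners could be listed as dependent on catalysis. Eight replicates would only make that mistaken list more convincing.

D463N can lose more than activity despite normal priming. Its ATP affinity falls over 1,000-fold, against about 100-fold for D463H, which is equally inactive yet can exaggerate wild type's transcriptional effects. Whether ATP binding explains this is unproven, and findings vary among laboratories, so test both alleles. Allocate six libraries each to vector, wild type, D463N and D463H. Before sequencing, measure ATP affinities by titration and match protein near endogenous levels, since D463N may accumulate less. List a gene as probably dependent on catalysis only when wild type restores its expression and neither mutant does.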